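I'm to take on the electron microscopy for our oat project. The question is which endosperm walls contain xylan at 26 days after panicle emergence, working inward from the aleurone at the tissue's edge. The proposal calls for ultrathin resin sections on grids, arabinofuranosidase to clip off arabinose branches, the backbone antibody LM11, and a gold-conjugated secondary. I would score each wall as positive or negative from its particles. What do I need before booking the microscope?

Gold can only mark places that LM11 reaches. By light microscopy, resin sections of oat this age show three to four layers under the aleurone that hardly label after arabinofuranosidase but label strongly after NaOH. If my grids behave likewise, I'll score walls containing xylan as negative.

I'll start with thicker, consecutive sections on slides. All get 2 M urea for 30 minutes and a good wash. At room temperature, one then gets 0.05 M NaOH for 90 minutes, one gets the enzyme at 1 mg/mL for an hour, and one gets buffer. A fourth gets NaOH, a wash, and an hour of xylanase at 1 mg/mL. I'll rinse them to neutral, block, label, and compare matched exposures.

If alkali fills the gap and xylanase empties it, that same NaOH treatment is the first thing to try on grids. I don't know how well ultrathin sections will tolerate it, so I'll inspect their walls for damage. I'm booking a pilot session with enzyme, alkali and alkali-plus-xylanase grids before scoring anything.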